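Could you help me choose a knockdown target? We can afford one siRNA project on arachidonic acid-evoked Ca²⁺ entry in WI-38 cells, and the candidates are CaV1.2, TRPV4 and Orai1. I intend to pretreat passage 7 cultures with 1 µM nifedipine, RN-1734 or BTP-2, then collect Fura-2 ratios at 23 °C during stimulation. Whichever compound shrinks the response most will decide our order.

That ranking could misplace CaV1.2, because 1 µM nifedipine raises the Fura-2 signal in these cells without any agonist. Pretreatment buries the rise in your starting values.

Begin by imaging two minutes in plain buffer. Add fresh nifedipine, kept from light, using your planned exposure time and illumination. Run vehicle in parallel and end both runs with arachidonic acid. If only the drug lifts the ratio, remove that arm.

Assess CaV1.2's candidacy by swapping about 50 mM NaCl for KCl. If Ca²⁺ enters, find a structurally unrelated L-type blocker that does nothing alone, and require it to reduce both potassium and arachidonic acid responses. This is a sensible first attempt, although its performance in WI-38 cells is not established.

If potassium does nothing, use Ca²⁺ removal and add-back with 20 µM RN-1734 and 20 µM BTP-2, separately and together. The pair removes most arachidonic acid-evoked entry in this line, leaving little for L-type channels provided both act selectively. Unless CaV1.2 passes the blocker test, choose between TRPV4 and Orai1.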